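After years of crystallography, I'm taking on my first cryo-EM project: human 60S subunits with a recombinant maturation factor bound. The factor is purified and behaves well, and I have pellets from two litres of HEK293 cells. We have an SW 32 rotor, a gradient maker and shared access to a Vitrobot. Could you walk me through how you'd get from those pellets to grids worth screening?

I'd purify mature 60S by puromycin and high-salt splitting, then add your factor just before freezing. Work cold and RNase-free, using a base buffer of 20 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mM magnesium acetate and 1 mM DTT.

Lyse in three to five pellet volumes with 0.5% NP-40 plus protease and RNase inhibitors, omitting cycloheximide. Clear at 20,000 g for 15 minutes, then pellet through a 1 M sucrose cushion in the SW 32 at 30,000 rpm overnight. Resuspend gently in base buffer with 500 mM KCl replacing the potassium acetate. Add 1–2 mM puromycin, incubate for 30 minutes on ice and 15 at 37 °C, and clear again.

Load 50–100 A260 units per 10–30% sucrose gradient in the same high-salt buffer, starting with 22,000 rpm for 16 hours. Pool the 60S peak narrowly and check for intact 28S with little 18S. Lower the salt but keep some sucrose, since free 60S can clump and lose peripheral order without it. Dilute sixfold into base buffer with only 10 mM potassium acetate and enough sucrose to finish at 12% (9.4% for a pool at 25%). Concentrate to about 2 µM in a 100 kDa concentrator, mixing between short spins. One A260 unit is roughly 25–30 pmol. Snap-freeze spare aliquots.

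Mix 100–150 nM 60S with 1–2 µM factor in base buffer for 15 minutes at room temperature, then spin out aggregates. Adjust this mix to about 1.2% sucrose as a starting point, and screen either side, since too much costs contrast. Confirm binding beforehand by co-pelleting, with a factor-only control. If mature subunits won't bind, express tagged factor in cells and pull out native precursors instead.

Apply 3 µL to glow-discharged Quantifoil grids with 2 nm continuous carbon at 4 °C and 100% humidity. Wait 30 seconds, blot for 2–5 seconds across six to eight grids, and plunge into ethane. Include 60S alone for comparison. Unsupported holes are worth trying if carbon gives preferred orientation, but need roughly 0.5–1 µM, so use a more concentrated stock to limit sucrose carryover.

Look for thin ice with crowded but separate particles, and collect a small dataset, because occupancy usually only shows in 3D classification. If it's low, try 0.05% glutaraldehyde for 10 minutes on ice, quenched with Tris.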